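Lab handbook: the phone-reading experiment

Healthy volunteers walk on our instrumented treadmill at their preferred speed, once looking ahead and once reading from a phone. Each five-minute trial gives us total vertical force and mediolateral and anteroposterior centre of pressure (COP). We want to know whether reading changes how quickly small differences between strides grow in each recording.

These three signals finish their rapid divergence at different times: roughly 0.5–0.75 stride for force, 1.5–2 strides for mediolateral COP, and later for anteroposterior COP, although it repeats every step. One shared window would measure different parts of each curve.

1. Resample 150 unfiltered strides to 200 points per stride, so trials match.
2. Embed each signal using its first mutual information minimum, because delays differ. Check the dimension, typically five, with false nearest neighbours.
3. Pair points with nearest neighbours from other cycles. Plot mean natural log separation, y(t), until it flattens, because the timings above are only visual estimates.
4. Calculate R = max(y) − y(0). Fit between the first crossings of y(0) + 0.1R and y(0) + 0.9R, so each window follows its own rise. The slope is the exponent per stride.
5. Overlay the fits and vary thresholds and curve length, because endpoints matter. Reject this rule if a slow climb dominates the height.
6. Test speed as a covariate, since it can mask condition effects.
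7. Add conventional step or stride fits for literature comparisons. Neither approach is proven more reliable.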